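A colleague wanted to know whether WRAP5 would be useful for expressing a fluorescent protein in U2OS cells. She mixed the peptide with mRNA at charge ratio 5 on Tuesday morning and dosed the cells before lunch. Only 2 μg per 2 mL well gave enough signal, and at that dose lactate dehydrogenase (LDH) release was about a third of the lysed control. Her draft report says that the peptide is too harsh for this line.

Rejecting the peptide now would treat the toxicity of freshly mixed particles as a fixed property of the recipe. WRAP5:mRNA particles kept assembled at 4 °C for one to three months can do much less membrane damage and still express well. Loss of free peptide is a plausible but untested reason.

Since she cannot lower the dose, she should try an older batch. Using 3 nmol of WRAP5 per microgram of mRNA, she should bring each to the same volume in 5% glucose, add the mRNA to the peptide, wait 30 minutes and sonicate for five. The mixture then spends a month in the refrigerator.

She should test it beside new particles on one plate, allowing four serum-free hours before adding serum to 10%. At 24 hours, percent toxicity is 100 × (treated − untreated) ÷ (lysed − untreated). A value well under 20% with adequate fluorescence would change her verdict, whereas losing both signals suggests lost material. The evidence is thin and confined to HeLa cells, so her own plate must decide for U2OS.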